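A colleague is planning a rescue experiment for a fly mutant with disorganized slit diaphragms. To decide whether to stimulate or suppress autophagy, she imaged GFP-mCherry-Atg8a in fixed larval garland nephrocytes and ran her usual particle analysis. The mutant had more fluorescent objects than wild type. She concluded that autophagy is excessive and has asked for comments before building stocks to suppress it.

The proposed rescue could push autophagy in the wrong direction. In these nephrocytes, active autophagy seems to clear the reporter before large autophagosomes become scorable. A blockade leaves more reporter behind, which can lift more objects over a threshold. Her mutant may actually have too little autophagy, and the erratic mCherry signal cannot settle the matter.

Before making stocks, she should trace entire cells and record their mean GFP minus background. She should then average the cells from each larva and divide by the mean of the wild-type larvae. Driver, UAS dosage, rearing temperature and acquisition settings must match. A value above one suggests reduced autophagy and argues for trying stimulation. A value below one supports her original plan.

This readout has had mixed success across labs, so she should first see whether Tor knockdown dims her cells and Atg5 knockdown brightens them. With months of crosses at stake, she should also verify that the mutation leaves plain GFP unchanged and examine autophagic vesicles in electron micrographs.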